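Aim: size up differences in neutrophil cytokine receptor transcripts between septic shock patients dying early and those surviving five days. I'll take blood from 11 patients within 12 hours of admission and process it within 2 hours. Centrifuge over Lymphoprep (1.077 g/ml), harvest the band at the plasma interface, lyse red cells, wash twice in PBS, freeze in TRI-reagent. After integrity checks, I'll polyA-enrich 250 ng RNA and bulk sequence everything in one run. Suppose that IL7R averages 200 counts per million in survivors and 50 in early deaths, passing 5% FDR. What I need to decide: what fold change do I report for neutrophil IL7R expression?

The number depends on which cells reach your TRI-reagent. On 1.077 g/ml Lymphoprep, normal-density neutrophils pass through and settle with the red cells. The band at the plasma interface is the mononuclear fraction, so you would be collecting lymphocytes and monocytes and discarding the usual neutrophil fraction. Septic shock does produce low-density neutrophils that stay in that band, sometimes in large numbers, but their share varies between patients, and neither red cell lysis nor washing separates them from T cells.

That matters especially for IL7R, which is abundant in T cells and scarce at most in neutrophils. Mature neutrophils also contain little RNA per cell. As a rough illustration, if T cell RNA carried IL7R at 1,000 counts per million, a fall in its share of the library from 20% to 5% would give exactly your 200 and 50, with no change in any cell's expression. Lymphopenia and an influx of immature granulocytes in the sickest patients make a shift that large quite plausible. Lower IL7R within T cells could contribute too. RNA integrity, a single sequencing run and the FDR threshold cannot distinguish these explanations.

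You should report no fold change for neutrophil IL7R from this design. What you could report is fourfold lower IL7R in early deaths (log2 fold change of −2) in the mononuclear interface fraction, most likely reflecting a smaller T cell contribution. Checking CD3D, CD3E and TRAC alongside granulocyte transcripts would help assess that. To answer your neutrophil question, change the isolation before recruiting: use immunomagnetic selection or sorting from whole blood, which can recover both density populations, and verify purity by flow cytometry and near-absence of T cell transcripts. I would expect IL7R to be close to background in both groups once you do.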